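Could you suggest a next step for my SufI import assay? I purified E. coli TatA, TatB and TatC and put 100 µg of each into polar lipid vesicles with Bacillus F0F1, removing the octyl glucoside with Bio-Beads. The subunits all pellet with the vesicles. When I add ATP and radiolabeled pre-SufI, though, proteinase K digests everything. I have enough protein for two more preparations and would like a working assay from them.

Most people would add more TatA or change detergent. Extra TatA helps only slightly, however, and octyl glucoside is fine. Your mixture lacks MPIase, an inner-membrane glycolipid that seems to recruit precursors before TatC inspects them. Commercial polar lipids cannot be trusted to provide it, so obtain some purified from E. coli before spending more protein.

1. Make your proteoliposomes as before and divide them in two.
2. Prepare phospholipid liposomes with 25% MPIase and 25% dioleoylglycerol, plus a control batch with dioleoylglycerol only. The diacylglycerol steadies the proton motive force but cannot substitute for MPIase.
3. Give each half one donor batch, at a 4:1 proteoliposome-to-donor phospholipid ratio. Each additive ends up near 5%.
4. Fuse with three rounds of freezing, thawing and sonication, and extrude at 0.4 µm.
5. Repeat your assay, dividing protected SufI by input.

Include the precursor-sized band, since you supplied no leader peptidase. Expect a modest signal, and believe it only if a protonophore, a twin-lysine signal and detergent during digestion each abolish it.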